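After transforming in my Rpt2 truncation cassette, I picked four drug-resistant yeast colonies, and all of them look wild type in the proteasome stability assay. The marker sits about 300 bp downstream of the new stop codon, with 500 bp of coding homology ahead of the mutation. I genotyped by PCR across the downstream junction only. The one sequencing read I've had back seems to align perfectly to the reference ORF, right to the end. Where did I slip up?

Most likely, you got the marker without the mutation. The 300 bp between your stop codon and the marker also matches the chromosome, so recombination there leaves the ORF intact. Those colonies are drug resistant and pass your downstream PCR, which fits both the read and the phenotype.

First check that the read really covers the mutation site, and sequence the cassette to confirm it carries the stop. Then amplify from all four colonies, using one primer upstream of the homology arm and one in the marker, and sequence. Wild-type sequence confirms the unwanted crossover, while no product suggests incorrect integration. If the strain is diploid, this also avoids reading the untouched allele.

If you still have the plate, screen another 20 or so, including small, late colonies, since real mutants may grow slowly.

Meanwhile, I'd rebuild so that the upstream homology ends at the new stop, followed directly by an unrelated terminator, such as ADH1's, and the marker. Leave out the deleted codons and native downstream stretch, so that any upstream crossover brings in the truncation. Make a full-length control the same way.

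If you still recover only wild type, the truncation may be very sick or lethal, as RPT2 is essential. Make it in a diploid and dissect tetrads, or use a URA3 plasmid shuffle.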